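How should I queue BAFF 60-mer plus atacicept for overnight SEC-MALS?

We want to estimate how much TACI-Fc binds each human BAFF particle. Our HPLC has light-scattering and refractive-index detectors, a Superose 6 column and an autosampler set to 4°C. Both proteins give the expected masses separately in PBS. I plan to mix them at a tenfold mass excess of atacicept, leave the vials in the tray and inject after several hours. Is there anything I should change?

Turn off the tray cooling. This complex can drop almost completely out of solution in the cold, so the needle may draw little except unbound atacicept. You could easily mistake the missing peak and the sediment for irreversible crosslinking, although room temperature restores soluble, coated 60-mers.

Begin by chilling a little mixture and letting it warm again. That check matters because the behavior is known in 20 mM HEPES pH 8.2, 130 mM NaCl, while PBS and Superose 6 are unproven. If it clears, keep the vials, clarifying spin, mobile phase and column at room temperature. Warm and gently mix any vial that has already been cold before you filter it.

To reduce the free receptor peak, ice the mixture for an hour, spin at 4°C and take up the pellet in room-temperature buffer for injection. Test the supernatant for BAFF, as dilute samples may precipitate incompletely.

An early peak can also contain aggregates, which would inflate your mass. Examine it by negative stain beside BAFF alone before quoting a stoichiometry.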